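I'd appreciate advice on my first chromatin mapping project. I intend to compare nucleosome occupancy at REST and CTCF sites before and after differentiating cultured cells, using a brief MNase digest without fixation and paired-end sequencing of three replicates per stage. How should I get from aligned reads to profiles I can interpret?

Ordinarily you'd count everything from 130–200 bp as nucleosomal, but these sites can contribute central fragments of uncertain identity to that range. Their size, around 122–137 bp, is untested beyond averages from one human iPSC line and its neural progenitors. Support for factor or fragile nucleosome varies between labs, so inspect your own length-versus-position plots. Where there's overlap, build arrays from about 162–188 bp and follow the center independently, as the cutoff could exclude fragile nucleosomes. Get stage-matched H3 and factor ChIP before identifying the particle or calling a fading peak factor loss.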